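It takes about 22% iodixanol to give a collagen gel the refractive index of living cells. Mix in even a fraction of that before warming, however, and the collagen never sets, because its fibrils cannot form. An accessory ingredient, supplied in bulk, can block the very assembly that one hopes to observe.

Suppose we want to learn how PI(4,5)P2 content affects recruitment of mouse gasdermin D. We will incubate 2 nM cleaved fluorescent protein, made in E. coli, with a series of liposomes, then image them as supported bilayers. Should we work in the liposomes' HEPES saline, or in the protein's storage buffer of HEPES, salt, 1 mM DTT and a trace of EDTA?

The second choice also makes molecules assemble amid a vast excess of an additive. DTT, like iodixanol though by different chemistry, could depress the whole series and make suitable membranes seem unattractive.

Choose the HEPES saline, because routine 1 mM reductants can keep nanomolar gasdermin D from associating stably with membranes. Calculate carryover from the protein and caspase stocks, and exchange buffers if necessary. The effect is not seen everywhere, so check it at 1 mol% PI(4,5)P2 with and without 1 mM DTT, comparing spot density before oligomer size. As for protecting cysteines, first test them by hydroxylamine-dependent capture, since Cys192 may already be S-acylated when it leaves the bacterium.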